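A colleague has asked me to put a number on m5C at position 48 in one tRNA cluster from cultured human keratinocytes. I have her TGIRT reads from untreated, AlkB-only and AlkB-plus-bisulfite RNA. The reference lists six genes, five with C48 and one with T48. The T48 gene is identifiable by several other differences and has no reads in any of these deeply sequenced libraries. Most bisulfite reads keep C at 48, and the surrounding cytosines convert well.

Seeing both C and T in a cluster makes me check where the reads originate. When U-encoding members are expressed, a modified uridine can survive AlkB and be read as C after TGIRT, imitating methylation. The main concern is acp3U at 20, 20a and 20b.

Here the lone T48 gene contributes no transcripts, and that judgement rests on differences away from the queried base. Every expressed member encodes C, so there is neither a uridine contribution to subtract nor any dilution to correct. Dividing by five sixths would be wrong, because the relevant share is of transcripts.

I will use the ordinary calculation, C/(C+T) at position 48 in the bisulfite library. As usual, I will confirm that the position reads cleanly as C in the two libraries without bisulfite. Good conversion nearby argues against a protected stretch of structure, and 48 is a well-established m5C position. I can send her the percentage as the cluster's m5C level, together with the read depth and conversion background.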